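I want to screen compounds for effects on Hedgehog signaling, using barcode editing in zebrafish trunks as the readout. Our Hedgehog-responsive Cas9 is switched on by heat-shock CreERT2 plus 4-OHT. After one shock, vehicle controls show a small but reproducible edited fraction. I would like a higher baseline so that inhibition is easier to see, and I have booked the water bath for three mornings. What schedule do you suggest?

Book a thermocycler instead. Each shock probably recombines few cells, so three daily shocks gain little, while rapid repeats can edit most barcodes without apparent extra mortality. Apply 37°C for 35 minutes at 8 hpf, then maintain 10 µM 4-OHT. At 24 hpf, give each embryo its own PCR tube with 100 µl and run sixteen 25-minute pulses at 37°C, each followed by 45 minutes at 28.5°C. Replenish 4-OHT after pulse four, and keep test compounds present throughout. Expect bigger deletions. This is lightly validated, so compare editing and survival with once-shocked siblings before screening.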